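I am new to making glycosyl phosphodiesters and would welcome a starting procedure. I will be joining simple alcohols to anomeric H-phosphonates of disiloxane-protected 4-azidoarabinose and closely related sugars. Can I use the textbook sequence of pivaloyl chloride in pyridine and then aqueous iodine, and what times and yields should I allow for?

An anomeric phosphorus group can be lost and replaced by pyridine. With your arabinose's axial anomer and octanol, the resulting glycosyl pyridinium salt can be a major by-product. Hindered 2,6-lutidine is a workable substitute, though not a proven yield booster.

For octanol, use 4 equivalents with 4.5 of pivaloyl chloride in dry lutidine (2.4 mL per 0.1 mmol). After roughly a day at room temperature, add 1.5 equivalents of iodine in 50:1 lutidine/water and hold at 0 °C for one hour. Begin your series in lutidine, budgeting on 30–40% for this sugar.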